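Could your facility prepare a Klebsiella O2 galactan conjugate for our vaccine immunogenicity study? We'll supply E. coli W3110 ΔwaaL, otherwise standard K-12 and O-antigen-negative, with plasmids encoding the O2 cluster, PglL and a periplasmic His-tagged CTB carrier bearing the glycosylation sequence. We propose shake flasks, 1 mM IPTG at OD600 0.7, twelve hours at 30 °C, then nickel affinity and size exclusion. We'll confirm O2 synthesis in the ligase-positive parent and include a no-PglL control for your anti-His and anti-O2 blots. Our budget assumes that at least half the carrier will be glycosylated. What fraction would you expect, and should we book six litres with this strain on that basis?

A carrier yield of 10 mg per litre at about 15 kDa is roughly 0.7 micromoles per litre. Spread over two trillion cells, that is 200,000 subunits per cell, so half occupancy requires 100,000 transfers. The entire undecaprenyl carrier pool is of the same order, and much of it must keep serving wall synthesis. The target therefore needs repeated lipid recycling through PglL, while 1 mM IPTG drives strong production of the acceptor protein. Twelve hours allows turnover, but carrier could easily remain in excess.

The host also draws on the glycan supply. Standard K-12 lacks O antigen because wbbL is disrupted, yet it retains WecA, the other O16 genes and the enterobacterial common antigen pathway. WecA usefully makes the GlcNAc-linked primer for O2, but common antigen synthesis consumes that same primer. Interference from the remaining O16 machinery is a further risk, since it can flip incomplete units that the permissive PglL may accept. Deleting waaL removes competition from lipid A-core ligation without removing either of these routes.

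The proposed controls establish identity more readily than amount. O2 in the ligase-positive parent shows that the cluster works, and a PglL-dependent anti-O2 ladder shows transfer, but a long chain binds many antibodies, so a few percent occupancy can look strong. Nickel captures both carrier forms, and because CTB forms mixed pentamers, size exclusion cannot fully separate modified from unmodified subunits.

A minority fraction, perhaps 10 to 30 percent and possibly lower, is the safer planning assumption, although these estimates cannot fix it. At 10 percent, the material budgeted from six litres would require thirty.

Do not book six litres on the assumption of one half. Run one 100 mL culture alongside the no-PglL control, and quantify the O2-sized ladder as a share of total carrier on an unsaturated anti-His blot before size exclusion. If it approaches half, book the run. If it falls well short, delete the residual O16 genes and block common antigen synthesis, retaining wecA and a functional galactopyranose mutase, before scaling up.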